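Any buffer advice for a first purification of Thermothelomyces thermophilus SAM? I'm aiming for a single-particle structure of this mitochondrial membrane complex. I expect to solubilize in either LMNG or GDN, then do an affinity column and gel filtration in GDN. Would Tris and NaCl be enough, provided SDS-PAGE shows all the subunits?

Add 200 mM arginine, starting at solubilization and continuing until the protein comes off the affinity column. Verify the pH with it dissolved. In plain buffers your complex forms artificial dimers, and arginine pushes it toward single copies with either of your extraction detergents. SDS-PAGE won't reveal the problem, since pairs contain the same subunits as singles.

Don't count on losing every dimer. After gel filtration, which can be arginine-free, concentrate the sample and run blue-native PAGE to separate the whole complexes. If most are intact singles, go make grids.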